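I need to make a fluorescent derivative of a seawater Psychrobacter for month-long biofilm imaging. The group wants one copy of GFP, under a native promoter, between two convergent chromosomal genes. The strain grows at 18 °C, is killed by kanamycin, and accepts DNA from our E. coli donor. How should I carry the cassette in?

Natural resistance often spoils selection in environmental isolates, but kanamycin kills this one.

Choosing a vector for an unusual host does raise the matter of who will copy it. A free plasmid is lost unless its origin functions in that cell. This is probably why pBBR1MCS-2 fails in certain Psychrobacter strains, and with reports so mixed, anyone needing a free plasmid should test an empty native-replicon shuttle first.

That difficulty requires a construct that must replicate independently, and mine will be copied as part of the chromosome. In fact, I need the delivery plasmid not to replicate, so that resistance selects for integration. I'll use an ordinary mobilizable suicide vector with about 1 kb of homology on each side, select integrants, and confirm the finished insertion by PCR.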